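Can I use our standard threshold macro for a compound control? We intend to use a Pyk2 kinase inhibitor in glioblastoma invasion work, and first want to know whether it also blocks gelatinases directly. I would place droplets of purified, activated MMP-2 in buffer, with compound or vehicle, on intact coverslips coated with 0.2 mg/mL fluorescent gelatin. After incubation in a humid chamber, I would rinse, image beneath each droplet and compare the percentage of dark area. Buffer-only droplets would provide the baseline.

Yes, use the macro. Your droplets contain enzyme and buffer, with no cells to grip the coating.

That matters because there is a situation in which dark area misleads on these coverslips. In some primary human glioblastoma lines, cells treated with Pyk2 siRNA pull the gelatin into folds and tear it. A threshold counts the exposed glass as digested, which could conceal an inhibition. That damage requires living cells in contact with the film. Whatever your compound might do to a cell's adhesion or contraction, it has no cell to act on here, so fluorescence lost beyond the buffer baseline reflects the enzyme's work.

Acquire every image with the same exposure. Set one threshold from the buffer-only areas and apply it throughout. For each droplet, divide the area below that threshold by the total area analysed, multiply by 100, and subtract the buffer-only value. Then compare compound with vehicle across your replicates, and read a reproducible drop as inhibition of gelatin digestion by MMP-2.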